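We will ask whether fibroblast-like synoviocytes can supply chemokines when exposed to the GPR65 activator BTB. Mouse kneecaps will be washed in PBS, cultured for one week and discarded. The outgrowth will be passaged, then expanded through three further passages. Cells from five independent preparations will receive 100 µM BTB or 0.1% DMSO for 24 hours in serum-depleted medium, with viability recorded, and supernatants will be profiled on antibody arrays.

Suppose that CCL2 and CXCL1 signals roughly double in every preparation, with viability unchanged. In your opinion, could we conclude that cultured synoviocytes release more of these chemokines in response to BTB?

Let's start with which cells are making the chemokines. Kneecap outgrowth can include macrophages, which express GPR65 and can secrete both CCL2 and CXCL1. However, we discard the tissue and passage four times, which strongly favors dividing fibroblasts over macrophages that proliferate little and detach poorly. A small remnant would have to add as much chemokine as the whole culture normally releases, in all five preparations. That is unlikely, and staining for cadherin-11 and CD68 would document the composition.

Next, could we get twice the signal just from having more cells, or leakier ones? With matched seeding, BTB would have to double cell number relative to vehicle within 24 hours in serum-depleted medium, which is implausible. Unchanged viability also argues against leakage from dying cells.

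Then we have the array itself. Spot intensity isn't necessarily proportional to concentration, so twice the signal needn't mean exactly twice the protein. That affects our estimate of the size, but ordinary membrane variation would hardly produce the same increase in five independent comparisons. An ELISA would give us the actual fold change.

So yes, we could conclude that these cultured synoviocytes release more CCL2 and CXCL1 in response to 100 µM BTB over 24 hours, with roughly doubled array signals relative to vehicle. Whether BTB acts through GPR65 is a further question, which we would test with knockout or knockdown cells.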